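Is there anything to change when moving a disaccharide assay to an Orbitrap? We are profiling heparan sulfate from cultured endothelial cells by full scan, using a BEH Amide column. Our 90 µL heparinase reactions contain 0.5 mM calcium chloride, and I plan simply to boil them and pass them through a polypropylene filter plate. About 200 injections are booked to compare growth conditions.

Accurate mass cannot distinguish isomers, so you still depend on the column. Mix 10 µL of 25 mM EDTA into each completed reaction, then heat. The resulting 2.5 mM should exceed total calcium plus magnesium. Boiling alone kills the enzymes, yet BEH Amide separation reportedly fades fast without the chelator. That comes from just one laboratory, so follow an isomer pair in repeated control injections. Also replace your plate with regenerated cellulose. Polypropylene and polyethersulfone versions can fill your scans with PEG-like peaks, recognizable in a filtered blank by their 44 Da spacing.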